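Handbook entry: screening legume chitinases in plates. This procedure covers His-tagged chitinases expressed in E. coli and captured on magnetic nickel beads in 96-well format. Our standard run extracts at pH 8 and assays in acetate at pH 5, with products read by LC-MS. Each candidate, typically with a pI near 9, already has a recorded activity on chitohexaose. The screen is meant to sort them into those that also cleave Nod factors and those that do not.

The standard run can miss Nod factor cleavage even when chitohexaose is digested. Before recording a negative, do the following.

1. Extract cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, because proteins can be unstable near their pI. Wash with 20 mM imidazole and elute with 600 mM, maintaining pH 7.5.
2. Immediately add one volume of glycerol to help protect the protein. Bring to pH 7.0 with 500 mM sodium acetate, pH 4.0, testing about 0.47 eluate volumes on blank buffer first.
3. Dilute fresh enzyme to 0.25 µg/mL in the reaction. Strong dilution lowers imidazole enough to replace dialysis.
4. Assay in 25 mM potassium phosphate, pH 7.0, since acidity may hide activity. Include 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Incubate sealed for 12 hours at 37 °C.
5. Extract with butanol and look for acylated fragments, using empty-vector wells to reveal background cleavage.

Change extraction, handling and assay together, because the decisive factor is unknown. The recipe rests on one enzyme, so retest remaining negatives at pH 5, 6 and 7.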